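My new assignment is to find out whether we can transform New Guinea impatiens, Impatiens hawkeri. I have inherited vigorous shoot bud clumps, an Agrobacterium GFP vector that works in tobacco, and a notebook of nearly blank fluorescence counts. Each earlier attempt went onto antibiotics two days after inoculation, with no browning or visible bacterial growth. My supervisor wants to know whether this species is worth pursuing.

I cannot call it untransformable when only one short exposure has been tried. Bud clusters of its relative, I. walleriana, show next to nothing after two or three days of co-culture and need six or seven. My clumps stayed clean, so there is room to go longer before I consider wounding them.

That is only a lead. The evidence is thin even in walleriana, and some plants do best at three days or are overrun soon afterwards. I will have to measure it here.

I will co-cultivate for three, five, six, seven and nine days, with four dishes of ten clumps apiece, and then repeat. Each 100 mm dish gets drained explants on filter paper with about 40 µL of inoculation medium and no agar, at 24°C in the dark. That dryness protects walleriana from overgrowth for up to ten days, but I must watch whether my tissue tolerates it.

I will assess fluorescence, browning and overgrowth at the same age after inoculation, then take the briefest treatment with near-top expression and healthy shoots. Any claim of stable transformation must wait for rooted plants and proof of integration.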